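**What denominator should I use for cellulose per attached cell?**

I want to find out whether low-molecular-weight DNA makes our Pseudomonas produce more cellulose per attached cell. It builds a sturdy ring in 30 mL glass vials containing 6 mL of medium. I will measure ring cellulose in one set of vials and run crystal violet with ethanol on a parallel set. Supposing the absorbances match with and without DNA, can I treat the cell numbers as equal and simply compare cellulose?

Most people would divide cellulose by the ethanol absorbance, or drop the denominator once the readings matched. Both shortcuts are unsafe here. In robust Pseudomonas biofilms on glass, growth with low-molecular-weight DNA leaves more dye behind after ethanol while the ethanol reading stays close to the control's. The spectrophotometer never sees that dye, so equal readings do not establish equal attachment. Adding replicates only makes the incomplete measurement more precise.

Here is how I would run it.

1. Grow treated and control vials for cellulose, for staining and for cell counts, all from the same inoculum.
2. Wash the staining set three times with water. Add 0.05% w/v crystal violet for 2 minutes, then do three further washes.
3. Add 5 mL ethanol, shake gently for 1 hour and record absorbance at 570 nm.
4. Pour off the ethanol and look at the wall. Remaining purple is a warning, but its absence is no proof that everything dissolved.
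5. Put 5 mL of 10% v/v acetic acid into those same vials, treated and control alike. Wait 1 hour and record absorbance at 570 nm again. This is the step that shows what your planned assay would miss, and the residue can differ about twofold.
6. Compare the groups for ethanol and then for acid. Do not add the raw values together, because absorbance depends on the solvent.
7. Wash the unstained counting set, detach and thoroughly disperse the rings, and count the cells.

You need that last step because the reason for the extra dye is unsettled. A denser ring could take up more and release it slowly, which would change your denominator. Alternatively, the added DNA could lodge there and bind dye without any additional cells.

Report both dye fractions as your staining result, and divide each group's cellulose per vial by its counted attached cells per vial.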